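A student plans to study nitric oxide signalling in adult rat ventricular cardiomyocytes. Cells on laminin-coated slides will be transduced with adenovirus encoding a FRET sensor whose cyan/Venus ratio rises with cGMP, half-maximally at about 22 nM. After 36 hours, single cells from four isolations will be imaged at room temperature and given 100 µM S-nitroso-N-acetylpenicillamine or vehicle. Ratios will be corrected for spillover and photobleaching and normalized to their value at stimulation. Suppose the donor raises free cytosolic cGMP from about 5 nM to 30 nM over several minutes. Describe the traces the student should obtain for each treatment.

If I imagine this experiment misleading the student, I picture a flat donor trace beside a perfectly stable vehicle trace, read as no cGMP response. A sensor already saturated at rest would produce that, and neither the optical corrections nor normalization would reveal it. But that requires resting cGMP well above 22 nM, around 200 nM for 90% occupancy. Here it is 5 nM. Assuming one-site binding, occupancy starts at 5/27, about 19%, and rises to 30/52, about 58%. The change covers nearly 40% of the sensor's range, so saturation does not hide it.

I also wonder whether the sensor's affinity could differ in myocytes at room temperature. Even a threefold shift either way leaves an occupancy change of roughly 25–40 percentage points, which should still be visible. Buffering by the expressed sensor could slow a response, but the stated rise is in free cGMP, so it already allows for that.

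I therefore expect both sets of traces to sit at 1.0 before addition. Vehicle traces should stay there, apart from noise and perhaps a brief addition artefact. With the donor, cyan emission should rise and Venus emission fall, so the ratio climbs smoothly over several minutes and levels off as cGMP settles near 30 nM, staying elevated while that concentration holds. The height depends on the sensor's full ratio change, which is not given. If that were 40%, for illustration, the plateau would be roughly 1.15, and if it were 20%, roughly 1.08. Cells will vary in amplitude, but the donor traces should separate clearly from vehicle and remain below the sensor's maximum, leaving room for a further rise with a stronger stimulus.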